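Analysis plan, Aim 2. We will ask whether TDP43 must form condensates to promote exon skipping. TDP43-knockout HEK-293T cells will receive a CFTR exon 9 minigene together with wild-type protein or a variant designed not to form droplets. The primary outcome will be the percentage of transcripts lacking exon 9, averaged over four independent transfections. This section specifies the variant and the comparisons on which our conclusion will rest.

The variant will have only the disordered region's phenylalanines changed to serine, which blocks visible condensation and largely preserves splicing in these cells. Replacing all aromatics flanking the conserved helix would confound the test. It severely impairs reporter skipping, at least partly because two tryptophans contribute separately from droplet formation.

We will compare the variant with wild type and a C-terminal deletion at matched expression, adding RT-PCR of endogenous ATG4B and GPSM2 in stable lines. We expect a small reporter deficit and roughly normal endogenous splicing, and will report that outcome as showing that bulk condensation is dispensable for these events.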